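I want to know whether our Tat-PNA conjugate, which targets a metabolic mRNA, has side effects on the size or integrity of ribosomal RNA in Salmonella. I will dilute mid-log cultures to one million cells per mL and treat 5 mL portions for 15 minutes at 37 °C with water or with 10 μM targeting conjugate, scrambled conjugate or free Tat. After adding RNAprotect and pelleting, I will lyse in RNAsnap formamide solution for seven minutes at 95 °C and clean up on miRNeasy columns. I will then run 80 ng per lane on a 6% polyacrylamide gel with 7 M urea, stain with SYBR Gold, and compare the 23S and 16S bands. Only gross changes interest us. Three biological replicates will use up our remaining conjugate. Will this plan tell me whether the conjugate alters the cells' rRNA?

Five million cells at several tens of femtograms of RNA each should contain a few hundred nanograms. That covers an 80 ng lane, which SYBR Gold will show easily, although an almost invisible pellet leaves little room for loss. The lysis has a drawback that has been found experimentally with these conjugates, though on limited evidence, and could not be predicted from your protocol. After treatment with 10 μM Tat-PNA, hot formamide extraction can markedly shift the apparent size of 23S and 16S rRNA, even with column cleanup, whereas lysozyme lysis gives normal bands. The cause is unsettled, and other strains may behave differently.

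Would your controls expose that? Scrambled conjugate gives the shift too, while free Tat is not known to. You could therefore see both conjugate lanes change in every replicate and conclude that Tat-PNA harms ribosomes regardless of sequence, with no material left to learn otherwise.

I would change the extraction before starting. Resuspend each pellet in 100 μL of TE, pH 8.0, with 0.5 mg/mL lysozyme for five minutes at room temperature, vortexing briefly three times. Add 350 μL of RLT and 675 μL of absolute ethanol, then use your miRNeasy columns. Compare each lane with the water control, and run the first replicate's gel before treating the others, so that poor recovery or an unexpected shift appears while you still have conjugate.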